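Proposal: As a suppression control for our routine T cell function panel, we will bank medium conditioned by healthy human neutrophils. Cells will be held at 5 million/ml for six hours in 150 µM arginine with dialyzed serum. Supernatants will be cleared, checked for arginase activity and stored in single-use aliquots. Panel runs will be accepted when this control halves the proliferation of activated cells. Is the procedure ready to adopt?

Review: The procedure collects early and infers a biological effect from the presence of a slow-working enzyme. Such an enzyme changes its surroundings cumulatively, so a briefly conditioned medium may be rich in it while being governed by whatever acts sooner. Here six hours leaves little time for arginine removal. The intended suppression control is likely to stimulate, and sound panel runs would be rejected.

This is a known behaviour of human neutrophil supernatants. They acquire a small, still unidentified stimulatory factor within minutes, and can raise T cell proliferation severalfold without any inhibitor being added. Enhancement persists in 24-hour harvests, and arginase needs some 48 to 72 hours of conditioning to overturn it.

Please revise before banking. Extend conditioning to 72 hours, keep the density at or above 1.25 million/ml, and measure arginine at harvest. Qualify a thawed aliquot by activating T cells for 48 hours and pulsing with labeled thymidine for 16, alongside normal and arginine-free medium. Accept the batch only if it suppresses and a companion batch, made with 1 mM nor-NOHA throughout, does not.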